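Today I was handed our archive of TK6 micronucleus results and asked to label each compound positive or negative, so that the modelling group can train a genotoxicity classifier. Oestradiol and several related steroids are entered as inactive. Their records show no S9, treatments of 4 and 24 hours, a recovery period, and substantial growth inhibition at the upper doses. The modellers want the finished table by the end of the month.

First I must get those steroids retested with 48 hours of exposure, then washout and about 23 hours in cytochalasin B. A single day can miss oestradiol's micronuclei even at toxic doses, and drug-free recovery adds no exposure. Copying these entries could teach the classifier false negatives. I'll request concurrent shorter arms, time-matched controls, and top doses that roughly halve population doublings. Support for this timing is slim, and extending it to the analogues is my precaution. Their labels stay "unresolved" until one arm is positive or all three are validly negative.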